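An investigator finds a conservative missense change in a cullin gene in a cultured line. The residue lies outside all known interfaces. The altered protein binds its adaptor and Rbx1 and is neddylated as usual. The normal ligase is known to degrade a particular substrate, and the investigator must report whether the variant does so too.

A quick verdict of "neutral" could assign full activity to a ligase that leaves this substrate untouched.

Question 1. What have the checks missed?

They omit substrate recruitment, which the scaffold can influence regardless of how mild the change looks. Support for this is limited, so test for a defect without presuming one.

Question 2. How should function and recruitment be measured?

Compare vector, wild type and variant at matched, nonsaturating expression. Divide the variant's reduction in substrate, relative to vector, by the wild type's reduction, provided that the latter is clear. Then inhibit the proteasome briefly so that accumulated substrate cannot mask weak binding. Precipitate the adaptor and compare substrate per adaptor in all three conditions. A low value with the variant suggests faulty capture.

Question 3. What can the original line reveal?

It shows whether the native pathway still operates. Separately deplete cullin and adaptor, and inhibit any priming kinase, alongside several wild-type lines. If effective treatments raise substrate only in those lines, the variant line's pathway is probably inactive. Confirm with half-life measurements and wild-type rescue.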